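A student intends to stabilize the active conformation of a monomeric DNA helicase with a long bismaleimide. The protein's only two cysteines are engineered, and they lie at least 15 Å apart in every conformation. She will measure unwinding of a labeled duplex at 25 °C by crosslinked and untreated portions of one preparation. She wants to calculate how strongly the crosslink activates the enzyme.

Question 1. When can an untreated double-cysteine helicase be a misleading control?

It can mislead when the cysteines come close enough to form a disulfide that locks the enzyme without any reagent. This happens in Geobacillus stearothermophilus PcrA N187C/L409C, whose sites are about 4 Å apart in the active state. Finding an unlocked baseline then calls for a dithiothreitol titration alongside crosslinked protein.

Question 2. Can the student's protein lock itself in that way?

No, it cannot. A disulfide bond is only about 2 Å long, and her cysteines never come closer than 15 Å. The protein is also a monomer with no other cysteines, so there is no neighboring subunit or third thiol to provide a partner. Only the long crosslinker can bridge the sites.

Question 3. How should she obtain the activation?

She should measure initial rates for both portions in her normal buffer at an identical, limiting enzyme concentration. No reductant series is needed. She should accept the untreated portion as unlocked and report the crosslinked rate divided by the untreated rate.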